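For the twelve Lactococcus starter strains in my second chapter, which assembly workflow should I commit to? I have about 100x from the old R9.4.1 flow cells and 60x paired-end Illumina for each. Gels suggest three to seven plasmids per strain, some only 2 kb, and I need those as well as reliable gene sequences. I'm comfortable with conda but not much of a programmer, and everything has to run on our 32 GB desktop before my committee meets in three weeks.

I'd commit to Hybracter in hybrid mode. It installs through conda, assembles the chromosome with Flye, polishes with long and short reads, and recovers plasmids with Plassembler. That last step matters because 2 kb plasmids are often missing from nanopore ligation libraries but present in Illumina data. Your depths are ample, and 32 GB should be enough running one strain at a time, at roughly a few hours each.

Create a fresh environment, run hybracter install to fetch the database, and try the bundled test. Then run hybracter hybrid-single on the strain with the clearest gel, giving it your three read files, about eight threads and a minimum chromosome length of 2000000. Set --medakaModel to the R9.4.1 model matching your basecaller, since the default is for newer chemistry. For older or fast basecalls, choose Flye's nano-raw mode. If you have the raw signal and a GPU, super-accuracy rebasecalling with a version that supports R9.4.1 helps, but don't lose a week to it.

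For each strain, expect a circular chromosome of roughly 2.3 to 2.7 Mb, and check plasmid circularity and copy number in the Plassembler summary. Counts may differ from your gels, because one plasmid can give several bands and large ones can be lost during extraction. Watch for small plasmids assembled at double length. Annotate with Bakta, using the light database, and check any important frameshift against the Illumina reads. Dairy lactococci have many real pseudogenes, so a broken gene isn't automatically an error.

If plasmids are missing or incomplete, run Unicycler in hybrid mode on that strain and view the graph in Bandage, as shared IS elements can tangle them. If a chromosome won't close, try Autocycler, which is more robust but takes more time and effort.

Aim to assemble all twelve in week one and troubleshoot in week two, leaving the third for figures. Export the conda environment now so you have the versions for your methods.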